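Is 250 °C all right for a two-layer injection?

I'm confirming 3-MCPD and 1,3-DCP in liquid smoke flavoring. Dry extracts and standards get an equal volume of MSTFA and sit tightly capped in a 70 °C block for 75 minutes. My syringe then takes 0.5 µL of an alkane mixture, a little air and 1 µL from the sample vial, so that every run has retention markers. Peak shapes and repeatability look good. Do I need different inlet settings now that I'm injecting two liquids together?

**Best answer:** You can stay at 250 °C. Temperature needs special care when the two layers are MSTFA and an unreacted extract. The reagent boils near 130 °C and probably leaves a hot liner too early, so about 100 °C can work better. Reports on that are mixed, and you should check it with a temperature scan if you ever work that way.

Your silylation has already happened during those 75 minutes in the block. The alkanes are just markers, so nothing needs to react in the inlet, and the heat helps transfer the heavier ones.

Check that the liner can hold the vapor from the combined volume, and keep the septa unpierced until injection. Run a reagent blank, your standards and the samples under identical conditions. Calculate retention indices from the bracketing alkanes, then compare both indices and ion ratios with the standards. Include a matrix spike at your reporting limit and a blank after the strongest standard. If those pass, carry on with the batch.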